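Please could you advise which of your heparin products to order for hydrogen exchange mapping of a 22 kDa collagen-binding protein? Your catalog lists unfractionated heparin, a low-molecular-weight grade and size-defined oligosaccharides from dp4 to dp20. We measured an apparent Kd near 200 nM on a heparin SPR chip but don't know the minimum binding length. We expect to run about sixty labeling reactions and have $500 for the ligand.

I would order size-defined dp12 as your main ligand. It is long enough for most heparin-binding sites, and less likely than full-length heparin to bridge proteins or interfere with digestion and chromatography.

About 2 mg should be enough. Sixty 50 µL reactions at 50 µM use roughly 0.5 mg, taking dp12 as about 3.5 kDa, which leaves plenty for pilots. Aim for around 1 µM protein during labeling, and include dp12 in the D2O buffer to maintain occupancy. Please check current pack prices against your $500 before adding other sizes.

The alternatives suit different circumstances:

- Choose dp6 or dp8 if it competes well and you want to isolate the core site.
- Move to dp18 or dp20 if dp12 binds weakly.
- Use low-molecular-weight heparin if the defined sizes exceed your budget, accepting a mixture of lengths.
- Keep unfractionated heparin as an inexpensive positive control. If you label with it, start near five proteins per chain and titrate, since even equimolar long chains can cause blanket protection and peptide loss. This may not hold for your protein, so check coverage and 30-second uptake against free protein.

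Before labeling, run a quick competition experiment on your SPR chip, premixing the protein with roughly 0.1 to 50 µM dp12. The apparent 200 nM may benefit from avidity and rebinding, so a short chain in solution could bind considerably more weakly. Near-complete competition at your planned concentration is a good sign to proceed. Keep the salt concentration the same in both experiments, since heparin affinity depends strongly on it.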